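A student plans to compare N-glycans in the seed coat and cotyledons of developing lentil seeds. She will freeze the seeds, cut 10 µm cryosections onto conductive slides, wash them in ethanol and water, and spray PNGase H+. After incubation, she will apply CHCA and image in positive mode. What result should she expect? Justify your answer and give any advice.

Model answer: The analyte is carried on proteins that go through washing and drying without being crosslinked. Under such conditions, a target can be rinsed out or become unreachable by an enzyme. Her maps may therefore be faint or empty, wrongly suggesting little glycosylation in either tissue. Frozen soybean nodule sections can fail outright, probably for one of these reasons. Findings differ among laboratories, however, so failure in lentil is a possibility to test.

Her default should be formalin-fixed, paraffin-embedded seed, using 10% formalin for 24 hours. Dewaxed, rehydrated sections need 30 minutes of steaming in citraconic buffer near pH 3. She should dry them with no water exchange, because PNGase H+ is most active around pH 2.6. A pilot of both preparations should reveal whether freezing alone costs her glycans.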